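Artificial vesicles let biochemists measure how well a protein ties membranes together. The lipid recipe that satisfies the yeast complex HOPS can leave its fussier relative CORVET apparently inactive. CORVET requires both much more of the lipid PI3P and a suitable unsaturated background mixture.

Antibody staining can distinguish two variants of the immune receptor CD16A, because one antibody binds strongly only to the V form on donor cells. Engineered V cells may nevertheless stain faintly and be misclassified, probably because they carry fewer receptors. In each case, success with a favourable sample says little about a negative from a less favourable one.

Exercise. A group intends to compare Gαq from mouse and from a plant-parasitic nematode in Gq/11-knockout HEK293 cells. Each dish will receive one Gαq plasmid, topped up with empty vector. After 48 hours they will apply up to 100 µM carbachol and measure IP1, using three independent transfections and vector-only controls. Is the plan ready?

Solution. It is not. Mouse Gαq corresponds to HOPS and the donor cells, since the method already suits it. The nematode protein may produce too little signal to register, and the group would report that it cannot be activated. Replication would merely repeat the error.

CORVET is the closer comparison, because two conditions must be met at once, though it cannot tell us which two. For nematode Gαq, the chaperone RIC-8A and extra M3 receptor can each achieve nothing visible and yet be jointly necessary.

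Revise the first transfection to contain 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg vector per 10 cm dish. Findings elsewhere are inconsistent, so confirm the requirement against single-addition and no-addition dishes, each with its own Gαq-free control.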